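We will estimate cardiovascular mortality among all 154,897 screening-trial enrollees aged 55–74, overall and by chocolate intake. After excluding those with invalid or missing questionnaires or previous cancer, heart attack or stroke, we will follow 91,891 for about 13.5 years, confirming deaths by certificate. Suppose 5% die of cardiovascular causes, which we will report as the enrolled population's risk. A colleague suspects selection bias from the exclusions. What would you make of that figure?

The 5% describes the 91,891 people analysed and very probably underestimates the enrolled population's risk, so your colleague is right.

Losing 63,006 people, about 41% of enrollees, would be harmless if their cardiovascular mortality resembled that of those retained. Here, however, some were removed precisely because of a previous heart attack or stroke, which are among the strongest predictors of cardiovascular death. People who do not complete questionnaires also tend to be in poorer health. Competing deaths among those with previous cancer are unlikely to offset both effects. As a rough illustration, a risk of 7.5–10% among the excluded would put the overall figure at 6–7%, a fifth to two fifths higher than reported.

Calculate overall mortality from death records for all 154,897, which requires no dietary questionnaire. If those records are unavailable, label the 5% as the risk over about 13.5 years among valid respondents without previous cancer, heart attack or stroke. The exclusions remain sensible for the chocolate comparison, since illness can change diet, but its results apply to that healthier group.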